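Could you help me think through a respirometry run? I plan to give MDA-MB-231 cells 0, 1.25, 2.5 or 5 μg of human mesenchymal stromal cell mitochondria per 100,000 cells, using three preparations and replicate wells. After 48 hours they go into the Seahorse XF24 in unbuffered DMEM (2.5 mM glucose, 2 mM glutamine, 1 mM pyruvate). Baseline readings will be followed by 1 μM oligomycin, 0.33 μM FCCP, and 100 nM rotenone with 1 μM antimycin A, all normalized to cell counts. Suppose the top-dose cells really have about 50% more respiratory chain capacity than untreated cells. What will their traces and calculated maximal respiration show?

Let's put supply beside demand. With a few tens of thousands of cells per well, we might see roughly 100–200 pmol of oxygen consumed per minute, and perhaps 300–400 when uncoupled. Half a millilitre of medium holds about 1,250 nmol of glucose, 1,000 of glutamine and 500 of pyruvate. A two-hour run uses only tens of nanomoles of oxygen and at most a few hundred of glucose, so fuel should last.

Oxygen is tighter. The temporary measuring chamber holds roughly 7 µL, or about 1,400 pmol. At 400 pmol per minute, a two-minute reading draws that down substantially, but inward diffusion helps and mixing replenishes it. We would need considerably higher rates, as in overcrowded wells, to flatten the difference. The raw oxygen traces will show whether we approach that limit.

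Next, is 0.33 µM FCCP enough? If proton leak rather than the chain limited respiration, we would understate the extra capacity. The dose is towards the low end, but it is a plausible working concentration in serum-free medium, where no albumin soaks it up. Nothing here indicates a serious shortfall, although a short titration in untreated and top-dose cells is needed to call the rate truly maximal.

We should therefore see both traces fall with oligomycin, rise with FCCP, and collapse to a similar low floor with rotenone and antimycin A. The clearest separation should come after FCCP. Subtracting the floor should give top-dose cells a maximal respiration approaching 1.5 times the untreated value per cell, with lower doses probably in between. Basal respiration may rise less, because it follows ATP demand, so much of the gain may appear as spare capacity.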